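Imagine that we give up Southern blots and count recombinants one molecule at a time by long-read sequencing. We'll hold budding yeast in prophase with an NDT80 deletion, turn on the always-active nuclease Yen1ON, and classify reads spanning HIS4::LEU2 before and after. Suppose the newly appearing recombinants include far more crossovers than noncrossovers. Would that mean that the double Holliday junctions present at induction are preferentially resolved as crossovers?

It would not establish that. A read tells you what a molecule became, but it doesn't tell you when the initiating break occurred. These cells keep making breaks throughout the arrest, and that is why Yen1ON products at this locus tilt toward crossovers. Stop the breaks and you get about as many of one class as the other. Exactly how fresh breaks create the tilt is unsettled, but it happens inside the cell, so changing instruments won't remove it.

Here is what you do. Begin with arrested cells and no inducer, and follow them over your intended window, measuring breaks on a gel as well. If both products hold steady and breaks are barely detectable, you're unlikely to have this trouble. Here, expect noncrossovers to climb.

In that case, take a REC104-FRB anchor-away strain, in which rapamycin pulls a protein needed for breakage out of the nucleus. Give the cells seven hours in sporulation medium, so that junctions form and most cells synapse fully. Then treat one half with rapamycin at one microgram per milliliter and the other with DMSO. Breaks need about an hour to approach background.

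At hour eight, sample both halves and divide them again. One flask from each gets four micromolar beta-estradiol to drive your estradiol-inducible Yen1ON, and its partner gets vehicle. Collect from all four through hour twelve, and make sure products have leveled off with rapamycin alone.

Now for the arithmetic, with each class expressed as a fraction of spanning reads. For rapamycin plus estradiol, divide the eight-to-twelve-hour rise in crossovers by the rise in noncrossovers. For DMSO, first take away the rises in the vehicle flask, since background noncrossovers can conceal a skew.

A preference seen only in DMSO depended on continued breakage. When you describe the fate of the waiting junctions, use the rapamycin ratio, and present it as the combined output of every pathway active in those cells.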